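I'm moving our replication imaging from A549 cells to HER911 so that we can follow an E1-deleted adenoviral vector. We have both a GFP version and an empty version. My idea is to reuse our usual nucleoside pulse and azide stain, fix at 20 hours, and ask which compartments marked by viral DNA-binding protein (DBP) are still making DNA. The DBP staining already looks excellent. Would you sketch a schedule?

Change the labeling chemistry along with the cells. If your usual pulse is ethynyl-deoxycytidine (EdC), expect nearly background signal in HER911, even in actively replicating compartments. You could wrongly score them all as idle. Selective cellular kinases may be responsible, though that is unproven, and tuning the copper reaction will not help.

Your replacement is 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). Get that particular probe, because it slips between DNA bases and reacts much faster, whereas standard tetrazine dyes can leave VdU undetected.

Infect with the empty vector, as GFP overlaps acridine orange. At hour 16, add 50 µM VdU, withholding it from one infected well. At hour 20, give the cells 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10 minutes, and 0.5% Triton X-100 for 5 minutes. Stain DBP with a far-red secondary. Finish every well with freshly prepared 50 µM AO-6MT in PBS for 4 hours at 37°C.

Score individual compartments only after confirming that the signal coincides with DBP and rises above the well without VdU.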